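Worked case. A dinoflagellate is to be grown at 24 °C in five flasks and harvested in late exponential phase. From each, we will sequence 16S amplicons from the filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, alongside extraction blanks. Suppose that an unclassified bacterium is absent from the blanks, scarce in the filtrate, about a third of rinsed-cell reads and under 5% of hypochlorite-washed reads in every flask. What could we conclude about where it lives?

Reagent contamination is the customary worry with an unfamiliar sequence, but the clean blanks make it unlikely. The harder problem is that position is being inferred from disappearance. A treatment aimed at the outside of something sorts its occupants neatly only if it spares the interior, and only if each kind of occupant keeps to one side. If either assumption fails, a true resident can fade along with the surface material.

Here the treatment is hypochlorite, and the tempting conclusion is that the bacterium merely sits on the wall. Yet a bacterium that lives inside dinoflagellate cells can show just this fall. Bleach may damage DNA within the host, or the bacterium may have an extracellular stage that outnumbers the internal one. Neither explanation is established, and five agreeing flasks exclude neither, since both would act in every flask. The label "epibiont" could therefore bury an endosymbiont.

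What we can conclude rests on the contrast between rinsed cells and filtrate: the taxon is closely associated, with its location unresolved. Report both cell percentages, without turning their ratio into a proportion inside, and state that the fall is compatible with surface attachment, an extracellular stage or loss of internal DNA. To go further, perform taxon-specific fluorescence in situ hybridization with an antisense control, and inspect orthogonal views of confocal stacks to separate internal from wall-bound signal.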